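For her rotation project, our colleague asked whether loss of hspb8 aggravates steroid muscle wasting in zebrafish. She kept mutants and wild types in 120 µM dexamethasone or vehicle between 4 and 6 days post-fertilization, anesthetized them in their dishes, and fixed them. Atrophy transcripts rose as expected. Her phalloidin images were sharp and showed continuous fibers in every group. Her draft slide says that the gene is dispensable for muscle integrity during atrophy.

Calling the gene dispensable would mistake an absence of tearing for normal strength. Even her treated wild types showed no damage, so the mutants could be considerably more fragile and still get the same score. Larvae rest most of the day, and weakened fibers probably stay attached until they are made to work.

She should repeat the experiment with one decisive change. After the drug course, the larvae should swim freely at 39 °C for 1 hour before they encounter any anesthetic.

The repeat needs heated and unheated versions of all four original groups, with a minimum of 20 larvae each over three independent experiments. Unheated fish remain at 28.5 °C, and none should be warmed before dosing, as that can be protective. She should measure the water temperature, equalize volumes and timing, and confirm similar activity in both genotypes, because a mutant that swims less may be spared.

Once the hour is up, she should tally deaths, apply 0.2 mg/mL tricaine, and fix without delay in 4% paraformaldehyde at 4 °C for at least 18 hours. On blinded phalloidin images, she should count curled fibers that have left gaps at somite boundaries. The classes of 0, 1–6, and 7 or more per larva can then be compared by chi-square, or by an exact test when counts are small.

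Support for these exact conditions is slight, so a pilot comes first. Treated wild types should be mildly affected and vehicle fish almost untouched. She should reduce the time if larvae die or all groups tear badly. If none tear, she should confirm fbxo32 and trim63a induction in that batch's unheated siblings before escalating.

Heated vehicle mutants deserve particular attention, since heat stresses proteins and losing this chaperone might cause damage without dexamethasone. Her revised slide should describe susceptibility to detachment under heat challenge.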